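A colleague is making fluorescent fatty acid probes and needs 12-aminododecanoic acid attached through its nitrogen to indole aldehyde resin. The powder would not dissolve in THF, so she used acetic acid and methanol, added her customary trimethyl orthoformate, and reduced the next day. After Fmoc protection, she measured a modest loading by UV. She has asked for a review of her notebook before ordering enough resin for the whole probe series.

She should change the dehydrating agent before ordering. Orthoformate seems the natural partner for acid, but 3 Å molecular sieves can give about triple the loading here. The evidence is limited and the cause unsettled, so she should confirm the gain on one batch.

For 150 mg of resin (about 0.12 mmol), dissolve 20 equivalents of amino acid completely in 7.5 mL of glacial acetic acid. Add this to the resin and a full 5 g of sieve beads in 5 mL of anhydrous methanol. Shake horizontally at 37 °C for 18 hours.

Decant the resin from the sieves before reducing, reusing the supernatant to rinse out trapped resin. Add 30 equivalents of NaBH3CN in 2.5 mL of anhydrous methanol and stir for 18 hours at room temperature. Vent in a fume hood for hydrogen and possible HCN, and collect liquids as cyanide waste.

Wash with methanol until no dust remains, since dust lowers the apparent loading. She can then dry the resin, repeat her Fmoc protection and assay, and base the order on that value.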